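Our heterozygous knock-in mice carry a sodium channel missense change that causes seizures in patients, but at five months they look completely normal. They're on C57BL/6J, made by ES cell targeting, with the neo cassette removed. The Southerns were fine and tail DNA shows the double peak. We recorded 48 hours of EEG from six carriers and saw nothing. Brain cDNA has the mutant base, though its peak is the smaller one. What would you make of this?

My best bet is a correct allele with a phenotype too mild to show at rest. That is common in sodium channel heterozygotes, and 48 hours of EEG can easily miss infrequent seizures. I'd compare seizure thresholds with wild-type littermates, using flurothyl or pentylenetetrazol in about 12 to 15 per genotype, scored blind. If the patients have febrile seizures, try hyperthermia at three to four weeks old. Check your records for early deaths too, since you could be studying survivors.

The other real possibility is reduced expression of the mutant allele, perhaps because the leftover recombination site or the mutation disturbs splicing. Sanger peaks are too rough to judge this, so use amplicon sequencing or allele-specific digital PCR on both cDNA and tail DNA. If the DNA is 50:50 but the mutant transcript is low, run RT-PCR across the neighbouring exons and blot for the channel. Underexpression could mask a gain-of-function variant and might justify remaking it without the scar.

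If the DNA itself is 2:1 normal to mutant, targeting may have duplicated the region and kept a normal copy, which could soften the phenotype. A duplication extending beyond your restriction sites can give correct Southern sizes and a double peak. Confirm three copies against two in wild types, then map it by genome sequencing.

If copy number and expression are balanced and thresholds are normal, breed homozygotes, which should have no normal sequence at the site, and watch them closely around weaning. Also cross to another background, since strain strongly affects these phenotypes. Then record two weeks or more of video EEG in the most promising group.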